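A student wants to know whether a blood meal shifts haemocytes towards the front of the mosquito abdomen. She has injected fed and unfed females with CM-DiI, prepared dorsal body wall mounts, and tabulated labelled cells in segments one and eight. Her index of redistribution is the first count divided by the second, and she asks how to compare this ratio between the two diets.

Start with what each count contains. Let A and P be the cells visible in segments one and eight before cutting. Dissection damages flight muscle, which absorbs CM-DiI and masks H nearby cells, while distant segment eight is spared. Her index is therefore (A − H)/P, too low by H/P. Because H is unknown and may vary, an apparent dietary effect could reflect muscle damage. Removing H requires leaving the muscle whole. She should label fresh females, cold-anaesthetise them, count both segments through the uncut dorsal cuticle, and compare those ratios.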